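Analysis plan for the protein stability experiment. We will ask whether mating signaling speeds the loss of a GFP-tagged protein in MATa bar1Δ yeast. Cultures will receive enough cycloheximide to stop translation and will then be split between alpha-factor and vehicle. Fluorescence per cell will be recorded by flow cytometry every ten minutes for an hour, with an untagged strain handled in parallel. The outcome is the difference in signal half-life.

We will analyze fluorescence directly. Scatter normalization and constitutive promoter controls are needed when cells keep making protein during hours of pheromone exposure, which can raise reporter levels severalfold regardless of promoter. Here translation stops before pheromone arrives, so that accumulation cannot occur.

At each time, we will subtract the matching untagged signal and divide by the background-subtracted starting value. Where decay is exponential, we will fit exp(−kt) and calculate half-life as ln(2)/k. We will report the paired difference between treatments, with a confidence interval across independent cultures.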